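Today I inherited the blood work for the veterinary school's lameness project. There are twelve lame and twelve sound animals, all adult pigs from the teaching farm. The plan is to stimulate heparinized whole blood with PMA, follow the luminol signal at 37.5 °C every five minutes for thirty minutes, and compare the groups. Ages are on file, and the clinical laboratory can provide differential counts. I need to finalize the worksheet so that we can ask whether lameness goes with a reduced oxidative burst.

My first question is whether thirty minutes will contain the peak. A window like this fails when it is carried over to horses, whose whole blood peaks at around 50–60 minutes with about 0.9 µM PMA at 37.5 °C. They need at least 90 minutes, or the trace ends on the upslope and a late response passes for a small one. These animals are pigs, however, and pig blood peaks at roughly 10–15 minutes. The planned window should cover the rise, the top and the start of the decline, so I will keep it.

1. I will have each sample running within 30 minutes of collection and send part of the same draw for a neutrophil count.

2. Each stimulated tube will get 90 µl of 10⁻⁴ M luminol, 10 µl of blood and 10 µl of 10⁻⁵ M PMA. Its partner will get buffer instead of PMA, to show the unstimulated glow.

3. The tubes will stay at 37.5 °C, shielded from light, and I will read them at five-minute intervals through minute 30.

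4. As with any new setup, I will plot the first few animals to see that the signal turns down, since timing can shift between protocols. Only a maximum among the closing readings would give me a reason to run longer.

5. I will express the readings per neutrophil. A lame pig may have a raised count, which could hide lower activity in each cell.

6. I will commit in advance to comparing entire curves in a mixed model, with a random intercept for each pig and autoregressive errors. AIC will tell me whether age earns a place as a covariate.

7. I will list peak height and area as supporting summaries, without treating them as independent confirmations.

A lower curve would not by itself prove stress, so I will describe it as an association with lameness. The worksheet can go out with its thirty-minute schedule unchanged.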